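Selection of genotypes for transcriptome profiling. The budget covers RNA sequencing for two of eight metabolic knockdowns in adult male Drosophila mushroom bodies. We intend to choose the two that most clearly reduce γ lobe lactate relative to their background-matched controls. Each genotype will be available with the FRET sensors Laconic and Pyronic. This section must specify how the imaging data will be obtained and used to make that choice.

The selection requires only relative differences between genotypes, and both sensors retain these in adult male mushroom bodies after brief cold fixation. Live imaging would add labor for dynamics that the choice does not use.

Sensors will be driven by R14H06-Gal4. Each knockdown and its control will be handled identically: dissected in PBS, fixed in ice-cold 4% paraformaldehyde for 30 to 45 minutes, mounted and imaged that day. With 458 nm excitation, we will simultaneously acquire donor (480–500 nm), acceptor (525–545 nm) and autofluorescence (595–615 nm) channels. After linear unmixing of background and autofluorescence, YFP/CFP will be averaged over each lobe in one 1 μm slice through its widest part.

Higher YFP/CFP means less metabolite. Pyronic and the Ldh-poor α lobes will serve as controls against a uniform optical artifact. Effects will be reported as relative differences in fixed tissue, without conversion to concentrations or resting levels. We will sequence the two knockdowns with the clearest rise in γ lobe Laconic ratio that is not shared across both sensors and both lobes.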